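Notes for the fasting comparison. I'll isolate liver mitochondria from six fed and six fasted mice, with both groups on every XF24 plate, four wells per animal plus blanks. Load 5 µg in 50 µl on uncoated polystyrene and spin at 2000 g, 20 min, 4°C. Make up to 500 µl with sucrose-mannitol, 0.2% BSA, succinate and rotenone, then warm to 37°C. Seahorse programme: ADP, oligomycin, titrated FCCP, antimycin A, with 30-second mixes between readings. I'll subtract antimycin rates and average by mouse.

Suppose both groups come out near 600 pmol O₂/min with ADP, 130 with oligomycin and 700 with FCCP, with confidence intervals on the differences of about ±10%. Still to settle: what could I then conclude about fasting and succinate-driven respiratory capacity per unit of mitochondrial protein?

The spin sticks mitochondria to the polystyrene as a thin layer, and the probe measures oxygen in a small chamber just above them. With succinate and rotenone, ADP gives phosphorylating respiration through complex II, oligomycin gives leak, and FCCP gives maximal electron transport.

Could mixing lift mitochondria off the uncoated plastic and depress the later rates? Substantial loss should pull the FCCP rate below the earlier ADP rate, yet it is higher, at 700 against 600. That also shows that the fall with oligomycin is inhibition. To hide a fasting effect, any minor loss would have to differ between groups by just the right amount, although they share plates, spin and mixing. I can take the rates as they stand.

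The ADP/oligomycin ratio of about 4.6 indicates well-coupled preparations for succinate. I would conclude that this fast leaves succinate-driven capacity per unit of mitochondrial protein unchanged to within about 10%, at roughly 120 nmol O₂/min/mg with ADP and 140 when uncoupled.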